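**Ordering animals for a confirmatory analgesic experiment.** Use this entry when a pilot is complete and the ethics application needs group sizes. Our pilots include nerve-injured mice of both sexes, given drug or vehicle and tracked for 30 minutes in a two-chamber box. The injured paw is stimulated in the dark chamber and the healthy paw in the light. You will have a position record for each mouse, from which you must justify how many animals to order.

1. Divide each record into five-minute bins and calculate last-minus-first percent time in light. Session totals can look alike whether or not learning occurred.
2. Confirm that vehicle mice of each sex prefer the dark but move lightward, using individual curves and the mean shift's confidence interval. Limited evidence indicates that females may fail where males pass.
3. Treat a failing sex as inconclusive and keep it out of the effect estimate. Including it can halve the effect and roughly quadruple the order, yet extra mice cannot create missing avoidance.
4. Keep that sex in the project and pilot again with sham and unstimulated controls. Try stronger or more frequent stimulation, or prior training in each chamber, and verify the result, because these remedies are unproven after nerve injury.
5. Once controls pass, calculate mice per group as about 16 × (s/d)², where s is the standard deviation of shifts and d is the smallest worthwhile treatment difference. This gives roughly 80% power at a two-sided 5% level. Add a margin, because pilots estimate variability poorly.
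6. Budget for a pooled comparison only if both sexes pass and behave similarly. Otherwise, size each separately once it has a working protocol.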